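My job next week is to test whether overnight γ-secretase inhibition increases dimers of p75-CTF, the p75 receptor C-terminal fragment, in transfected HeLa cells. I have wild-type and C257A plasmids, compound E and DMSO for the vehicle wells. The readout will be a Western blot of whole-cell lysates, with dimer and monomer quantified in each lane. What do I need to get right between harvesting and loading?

The dimer band arises from a disulfide between transmembrane Cys257 residues, so I expect it near 50 kDa with wild type and absent with C257A. That tempts me to skip reductant altogether. Yet p75-CTF lysates prepared that way can smear badly and show hardly any monomer, and I could misread that as nearly complete dimerization.

If I get a smear, my first move is 1% β-mercaptoethanol, since it appears to clear the lane without abolishing the dimer. Inhibitor-treated wild-type lysate should have plenty of dimer, so I'll check with that. I need two equal aliquots, at 0% and 1% final, heated in the same block for the same time. They go on one gel with lanes between them, because reductant travels. I'm after a cleaner lane whose dimer is just as strong.

I still couldn't claim that all the dimer survived, so my answer will be a change relative to DMSO. Once 1% passes, every vehicle, inhibitor and mutant sample gets that same preparation, and the final concentration goes in my figure legend.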